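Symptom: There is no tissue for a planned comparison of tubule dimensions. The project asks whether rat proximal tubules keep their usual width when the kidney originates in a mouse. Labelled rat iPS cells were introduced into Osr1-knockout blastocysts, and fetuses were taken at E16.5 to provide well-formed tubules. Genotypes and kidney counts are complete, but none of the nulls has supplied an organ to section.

Harvest at E13.5 and let the tubules develop in culture. Embryos with enough rat contribution to make kidneys, around 30–40% of tail cells, apparently last no longer than E14.5, so waiting removes your material. These figures are provisional; check them by logging viability and plotting kidney counts against tail flow cytometry. Empty nulls below that range are expected. Grow recovered kidneys on filters in DMEM with 10% serum for five to seven days, then stain with LTL. Culture stage-matched rat and mouse controls identically before comparing widths.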